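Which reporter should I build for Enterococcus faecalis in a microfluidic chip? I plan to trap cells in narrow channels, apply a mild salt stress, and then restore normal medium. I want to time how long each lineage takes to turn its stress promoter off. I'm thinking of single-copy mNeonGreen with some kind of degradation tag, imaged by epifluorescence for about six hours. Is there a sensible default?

Most people would reach for an ssrA tag ending in ASV, which reportedly leaves usable signal in E. coli. Don't assume that carries over. In at least one Streptococcus pyogenes strain, ASV leaves single-copy mNeonGreen hardly visible by widefield microscopy, even behind a strong promoter. Changing the ending to LDD keeps those cells visible, yet cultures lose about half their fluorescence in the three hours after translation is stopped. Untagged cultures lose about a sixth, so LDD is no stable control there either.

For E. faecalis, that makes LDD a reasonable first candidate, which you can test as follows.

1. Build a reporter with the E. faecalis tag ending in LDD, an untagged reporter and a promoterless control, all at the same site. Add ASV if another construct is cheap for you.
2. Confirm that your inhibitor stops translation in these strains. Spectinomycin at 100 µg/mL works for sensitive S. pyogenes, but enterococci may need a different dose or drug.
3. Grow cells in the chip's medium to exponential phase, around OD620 0.2, with the promoter induced. Measure their brightness in the device with your intended optics.
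4. Split the cultures between inhibitor and water. Three hours later, load and image fresh samples so that bleaching isn't mistaken for decay.
5. Look for blocked LDD cells that have lost roughly half their brightness and still exceed the promoterless background. Blocked untagged cells should look much as they did.
6. If so, try one actual stress and recovery with untagged cells in parallel. Dividing cells dilute their fluorescent protein, so fading alone doesn't show that the tag is helping.

With decay on that scale, you could expect to distinguish recovery times that differ by hours, but not by minutes. If the cells are simply too faint, increase exposure or expression and repeat. If they fail for another reason, time recovery through mRNA. Build the three strains first, and commit to long chip runs once LDD passes.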